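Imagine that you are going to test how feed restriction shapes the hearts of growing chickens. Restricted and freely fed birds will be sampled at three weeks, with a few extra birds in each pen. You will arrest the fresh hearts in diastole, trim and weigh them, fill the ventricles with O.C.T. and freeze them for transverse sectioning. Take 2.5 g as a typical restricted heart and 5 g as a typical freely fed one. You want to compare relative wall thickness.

**Question 1. A classmate proposes injecting one predicted stroke volume. What could go wrong, and what would you inject?**

That amount can tear open the right ventricular wall at freezing, spoiling one of the two walls to be measured. Calculate 0.175 × M^1.05 mL from heart mass M in grams, then halve it. Each ventricle of the 2.5 g heart gets about 0.23 mL, and each ventricle of the 5 g heart about 0.47 mL.

**Question 2. How should you use the extra birds?**

Test the fill on their hearts, because the experience behind it comes from adult birds. View the right wall before freezing and again once sectioned. If it is torn beforehand, reduce the volume and look for dissection cuts. If it is torn only afterwards, try a smaller fill first. If chambers collapse, rule out leakage before increasing it.

**Question 3. How do you keep the comparison fair when diet changes heart size?**

Divide each thickness by the section's equivalent diameter, 2 × √(A/π), where A is total section area. Calculate each heart's fill from its own mass, applying to both diets the one fraction that gave sound walls and open cavities.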